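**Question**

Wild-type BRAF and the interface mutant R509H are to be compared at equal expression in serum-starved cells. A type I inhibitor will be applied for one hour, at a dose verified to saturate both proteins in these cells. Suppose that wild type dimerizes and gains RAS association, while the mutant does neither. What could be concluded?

**Model answer**

The inference rests on a single perturbation being selective, and any collateral loss would be wrongly added to the target's account. In fly neurons, for instance, chronically knocking down one synaptic gene can deplete its partners too, possibly because they are regulated together.

The corresponding danger is that R509H binds type I inhibitors some four- to sevenfold more weakly than wild type does. At a limiting dose, it could fail to respond simply because it carries less drug.

That explanation needs unequal occupancy, and here both proteins are saturated in the cells being assayed. The mutant is fully drug-bound, forms no induced dimers and shows no response. The ordinary reading therefore stands: the result would support a requirement for dimerization in this inhibitor's promotion of RAS-BRAF association.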